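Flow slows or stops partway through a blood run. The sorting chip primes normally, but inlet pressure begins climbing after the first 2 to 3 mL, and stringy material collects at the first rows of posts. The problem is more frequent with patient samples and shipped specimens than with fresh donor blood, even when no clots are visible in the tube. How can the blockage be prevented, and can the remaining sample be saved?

The likeliest cause is DNA from dying or activated neutrophils, which wraps around posts and traps cells. Platelet and von Willebrand factor strands come next, then fibrin from poor anticoagulation. None requires a visible clot.

To distinguish them, stain a blocked chip with Hoechst and anti-CD41. Blue strings that clear with DNase are DNA, while CD41-rich strands implicate platelets. Suspect fibrin if a DNase-resistant mesh remains.

You can usually save the unprocessed blood. Stop the pump, release the pressure, and keep the output already collected. Dilute the remainder 1:1 in calcium-free PBS with 1% BSA and 2 to 5 mM EDTA, pass it through a prewetted 70 µm strainer, and load a fresh chip at the low end of its working flow range. Flag the count, since straining and clogging can lose tumor cells, especially clusters.

For future runs, I would work in this order:

1. Reduce cell damage. Fill tubes completely, invert 8 to 10 times, and aim to run within 4 to 6 hours. Ship insulated at room temperature, using preservative tubes if your assay tolerates fixation.
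2. For DNA, wash the cells into EDTA-free buffer with about 2.5 mM magnesium and 0.5 mM calcium, then add DNase I at around 100 U/mL for 15 minutes at room temperature. EDTA blocks the enzyme, and plasma must be thoroughly removed because calcium restarts clotting.
3. For platelets, add tirofiban at collection, starting around 0.5 µg/mL, and keep EDTA in the running buffer.
4. For fibrin, check for slow draws or delayed mixing, and draw a discard tube first.

Test changes on donor blood aged 24 to 48 hours and spiked with a known number of tumor cells, comparing both pressure and recovery. If some specimens still clog, split them across chips at about 2 mL each, switching as soon as pressure starts rising.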